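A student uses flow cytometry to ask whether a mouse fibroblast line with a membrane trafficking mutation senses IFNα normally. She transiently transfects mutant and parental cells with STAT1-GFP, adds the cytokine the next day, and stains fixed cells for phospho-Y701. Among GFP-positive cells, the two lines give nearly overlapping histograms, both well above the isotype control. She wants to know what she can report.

**1. Most people would first gate on the brightest GFP cells and compare treated samples. Why could that mislead?**

The gate selects the cells with the most STAT1. Overexpressed STAT1 can acquire Y701 phosphorylation without type I interferon signaling, so a poor responder may resemble its parent. An isotype control cannot reveal this, because the phosphorylation is real.

**2. What should she measure?**

She should stain endogenous STAT1 in untransfected parental, mutant and IFNAR1-knockout cultures, each with and without IFNα. Using background-corrected intensities, she divides phospho-Y701 by total STAT1, then divides the treated ratio by the untreated one. Parental cells should score well above one and knockouts about one. Any STAT1-GFP experiment needs those same conditions, plus GFP alone.

**3. Will the transfected knockouts be negative?**

She has to check. Receptor-independent signal can occur in mouse fibroblasts, though evidence is limited, while human U3A cells can stay negative until stimulated. The variation between labs is unexplained. Knockout staining that rises with STAT1-GFP expression suggests overexpression, and secreted type I interferon cannot account for it.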